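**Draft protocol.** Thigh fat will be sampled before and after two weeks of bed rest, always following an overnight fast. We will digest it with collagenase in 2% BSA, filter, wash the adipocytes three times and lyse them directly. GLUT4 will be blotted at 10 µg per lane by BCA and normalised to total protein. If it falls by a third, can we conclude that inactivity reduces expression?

**Comments.** The reference measures a broad category but is treated as coming from a single source. Whenever a second source feeds such a total, the first is overestimated. In hydroponics, manganese lost from solution overstates plant uptake because much goes elsewhere, possibly into precipitates.

Your second source is the digestion buffer. Its albumin counts as adipocyte protein and pushes normalised GLUT4 down. If albumin made up a tenth of the protein at the first visit and two fifths at the second, you would see your entire fall with no change in expression. As drafted, the conclusion wouldn't follow.

Washing is not dependable here. After three additional rounds, BSA still lowers the ratio and can give a spurious band near GLUT4. Please revise as follows.

1. Remove BSA from all buffers, including the digest, and use 0.05% collagenase I at 37°C for 45–60 minutes.
2. Wash three times, then lyse two parts cells in one part 1% SDS with protease inhibitors.
3. Before enrolment, isolate one divided biopsy with and without BSA. Probe for albumin and compare yields, which should be similar, although this has had little testing.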